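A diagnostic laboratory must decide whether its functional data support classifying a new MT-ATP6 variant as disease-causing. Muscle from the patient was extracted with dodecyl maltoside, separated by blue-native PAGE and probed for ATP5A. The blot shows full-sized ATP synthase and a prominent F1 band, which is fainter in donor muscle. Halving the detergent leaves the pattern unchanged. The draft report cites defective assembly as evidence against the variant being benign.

**1. Can the classification rely on this blot?**

It cannot yet. Coomassie G-250 can release F1 from intact enzyme, mimicking failed assembly. The evidence is qualitative, and the effect may vary between samples, so subtracting the donor signal is no remedy. Halving the detergent left the dye in place.

**2. Which measurement should the report use?**

It should use high-resolution clear-native PAGE. Extract patient and donor muscle at matched detergent-to-protein ratios, load with glycerol and Ponceau S, and omit Coomassie throughout. Supply charge with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Run cold, retain the front and blot for ATP5A. Holoenzyme signal over total lane signal estimates the assembled fraction, and an ATP8 antibody confirms which band is holoenzyme.

**3. How would the outcome affect the classification?**

Subassemblies that persist without dye, while donor muscle shows few or none, support an assembly defect, although genetic evidence must still link it to the variant. If the same extract yields F1 only with Coomassie, the assembly claim should be withdrawn. The variant could still impair the assembled enzyme's function.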